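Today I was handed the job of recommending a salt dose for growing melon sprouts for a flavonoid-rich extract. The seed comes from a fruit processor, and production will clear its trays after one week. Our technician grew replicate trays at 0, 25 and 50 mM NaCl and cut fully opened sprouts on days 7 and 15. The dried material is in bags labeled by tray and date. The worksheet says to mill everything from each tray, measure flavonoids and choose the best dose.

I must keep the two dates apart before anything is milled. Late sprouts can differ from early ones more than the doses do, and may respond differently to salt, so a blend could favor the wrong dose. I'll assay every bag and fit dose, cohort and their interaction, treating tray as random. Production will only collect early sprouts, so their concentration and dry yield will decide my recommendation. There is little evidence on how consistent these differences are between cultivars, and our own bags will have to settle it.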